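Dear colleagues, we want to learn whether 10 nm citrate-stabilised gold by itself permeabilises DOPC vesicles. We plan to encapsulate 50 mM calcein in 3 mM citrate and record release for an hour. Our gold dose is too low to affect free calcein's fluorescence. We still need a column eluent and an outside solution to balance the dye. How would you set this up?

Quenching by gold is the usual concern, but your dose disposes of that. Consider instead that whatever balances the dye will be present in enormous excess, where slight chemical effects can become decisive. Concentrated MES buffer, for instance, can suppress bacterial lipopeptide production, possibly directly or through a contaminant, and the acidity it maintains gets the blame.

For you, the customary choice is NaCl, and gold would get all the blame. These particles cause rapid release in 100 mM NaCl, but bind and bend membranes with negligible leakage in low salt. The reason is unproven, and a salt-only blank stays flat.

Elute into buffered sucrose, then divide the batch between sucrose and NaCl media of identical buffer and pH, both matched to the measured internal osmolarity. Record each with and without gold, finishing with Triton to define complete release. To exclude protection by sucrose, repeat without either osmolyte, including an osmotic-leakage blank. If only saline supports release, report it as salt-dependent.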